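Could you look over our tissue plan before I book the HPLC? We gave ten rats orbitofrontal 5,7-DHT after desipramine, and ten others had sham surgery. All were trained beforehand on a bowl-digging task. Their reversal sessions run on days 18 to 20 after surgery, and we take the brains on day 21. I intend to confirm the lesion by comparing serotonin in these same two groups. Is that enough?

Yes, go ahead. End-of-study assays become misleading when months pass after a local infusion, because orbitofrontal serotonin can regain sham levels by about three months. Such schedules need separate rats collected earlier. Your brains come out at three weeks, one day after testing, so they represent the period you care about.

Compare raw serotonin concentrations with shams, expecting roughly a fifth to remain. Ten per group is ample for that difference at an SD near 30 percentage points. Check noradrenaline, dopamine and neighboring cortex against shams for selectivity.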